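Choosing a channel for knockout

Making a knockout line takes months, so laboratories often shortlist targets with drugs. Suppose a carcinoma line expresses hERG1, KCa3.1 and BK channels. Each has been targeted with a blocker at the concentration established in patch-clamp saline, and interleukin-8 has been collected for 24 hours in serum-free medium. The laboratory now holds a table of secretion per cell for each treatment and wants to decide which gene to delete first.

The table can rank the channels only if each was strongly blocked during collection. A drug that works in saline may lose much of its effect within minutes in medium, even without serum. An important channel could therefore rank last simply because its blocker was weakened most. Establish the actual block before choosing.

1. Prepare each drug at concentrations running from its saline dose to several tens of times higher.
2. Make each concentration in fresh saline, in assay medium held at 37°C for 15 minutes, and in medium kept with the cells for 24 hours. Include matching drug-free solutions.
3. Apply these to voltage-clamped cells, preferably ones stably expressing the relevant channel. For hERG1, measure the tail at −120 mV after 10 seconds at 0 mV, and confirm that conditioning at −70 mV largely removes it. Use established protocols for the other channels.
4. Calculate percentage block as 100 × (1 − current with drug / current without drug). Loss at 15 minutes suggests a rapid effect of the medium, while additional loss suggests degradation or depletion.
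5. Repeat the secretion assay over a series reaching a dose that blocks strongly after 24 hours. Check that suppression follows the block measured in medium.
6. Test specificity up to the highest dose in a line lacking the target but expressing its relatives, where secretion should be unchanged. Add a second blocker, normalize to cell counts, and measure another secreted product to reveal general suppression.

Give priority to the channel whose verified block produces the largest specific reduction. If a drug never achieved strong block, leave its channel unranked, because its null result is inconclusive.

Evidence for this loss of potency is narrow and supplies no general correction factor. Each drug needs its own check, and any that retains its block can stay at its usual dose.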